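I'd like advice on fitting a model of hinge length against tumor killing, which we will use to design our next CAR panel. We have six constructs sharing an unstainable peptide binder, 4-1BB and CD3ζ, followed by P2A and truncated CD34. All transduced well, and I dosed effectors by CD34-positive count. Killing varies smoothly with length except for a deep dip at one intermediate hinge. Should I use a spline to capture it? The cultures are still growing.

A P2A-linked marker shows that cells were transduced, but it can stay bright when the CAR itself is almost undetectable. This can affect a single member of a related panel. Your dip may therefore reflect missing receptor, and a spline would steer the next panel away from a usable length.

Before fitting, harvest roughly five million cells per construct, plus untransduced cells from that donor. Run a reducing western with equal protein and probe the CD3ζ cytoplasmic domain. Every lane should show the native chain around 16 kDa, and transduced lanes should add a heavier CAR band. From unsaturated images, calculate CAR signal divided by loading control, divided by CD34-positive fraction. Treat this as a rough measure of total protein, with no established pass mark.

Fit only constructs with comparable expression, and report the others as confounded. If the dip coincides with a faint band, sequence that plasmid and remove its marker cassette. Should expression and activity recover, repeat the panel in one shared, verified format. If its band is normal, keep the point, remembering that surface delivery remains unmeasured.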